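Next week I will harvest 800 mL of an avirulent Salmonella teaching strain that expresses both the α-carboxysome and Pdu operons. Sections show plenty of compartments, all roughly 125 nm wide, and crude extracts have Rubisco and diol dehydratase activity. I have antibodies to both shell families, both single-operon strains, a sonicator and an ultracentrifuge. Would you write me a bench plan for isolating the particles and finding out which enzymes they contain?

The essential step is to make two 400 mL portions before lysis. Despite the similar diameters, each standard purification can miss the other compartment entirely. The cause is unknown, so follow both without blending them.

Purify carboxysomes from the first portion.
1. Wash in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃).
2. Resuspend in TEMB with 10% CelLytic B and protease inhibitors. Give twelve 30-second sonication bursts with 30-second rests.
3. Clarify at 12,000 × g for 10 minutes. Pellet at 47,000 × g, trying 30 minutes.
4. Resuspend in TEMB and centrifuge through 10–50% sucrose at 105,000 × g for 30 minutes. Immunoblot to find the particles, probably near 40%.

Purify Pdu compartments from the second.
1. Wash twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Resuspend in 25 mL of that buffer mixed 2:3 with B-PER II, containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently for 50 minutes at room temperature.
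3. Clarify at 12,000 × g for 10 minutes. Pellet at 20,000 × g for 20 minutes.
4. Wash with the buffer-detergent mixture. Resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear with three one-minute spins at 12,000 × g.

Test each product for both activities and both shell families, and inspect it by electron microscopy. Run your single-operon strains through both routes to measure selectivity and carry-over. Check lysate and discarded fractions before calling any enzyme unencapsulated.

Expect mixed shells with mostly separate cargo. Both activities may be below the controls, with dehydratase per milligram perhaps halved. Finally, image both cargoes in intact cells in two colours, because selective purification cannot exclude particles carrying both.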